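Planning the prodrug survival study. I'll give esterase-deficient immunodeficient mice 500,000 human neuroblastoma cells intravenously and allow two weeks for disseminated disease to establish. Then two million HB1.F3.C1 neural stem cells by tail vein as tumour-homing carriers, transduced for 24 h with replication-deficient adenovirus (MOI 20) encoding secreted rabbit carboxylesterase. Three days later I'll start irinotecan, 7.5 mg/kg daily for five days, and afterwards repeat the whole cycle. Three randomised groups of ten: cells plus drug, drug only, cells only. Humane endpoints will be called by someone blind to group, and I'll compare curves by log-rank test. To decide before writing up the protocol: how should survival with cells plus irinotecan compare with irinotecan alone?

Let's trace the drug first. Rabbit carboxylesterase efficiently converts irinotecan into the much more potent SN-38. Ordinary mouse plasma does this too, but our esterase-deficient mice have a low background, so enzyme secreted near tumours should add useful exposure.

Could the adenovirus or its cargo spoil homing? We would need to lose most of the delivery to erase the benefit. A replication-deficient vector at MOI 20 is a moderate exposure, the enzyme has no obvious role in chemotaxis, and these hosts have little adaptive response to either. Expression will fade, but dosing on days three to seven fits its useful window, and the second cycle brings fresh cells.

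What else does irinotecan do? Once activated, it can kill the carriers. They have had three days to migrate and secrete, however, and enzyme already released keeps working, so this would more likely trim the benefit than abolish it.

The tail-vein injection also lodges many cells in the lungs, where released enzyme could raise systemic SN-38. To reverse the result, that would have to cause life-limiting gut or marrow toxicity, which is unlikely with a transient cell population and this modest dose. It does mean that survival alone won't prove that activation was local.

We should expect cells plus irinotecan to give longer survival, and probably more long-term survivors, than irinotecan alone. Drug alone should delay disease, and cells alone should do worst. Since both drug groups may do well initially, we should allow many months of follow-up for the curves to separate.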